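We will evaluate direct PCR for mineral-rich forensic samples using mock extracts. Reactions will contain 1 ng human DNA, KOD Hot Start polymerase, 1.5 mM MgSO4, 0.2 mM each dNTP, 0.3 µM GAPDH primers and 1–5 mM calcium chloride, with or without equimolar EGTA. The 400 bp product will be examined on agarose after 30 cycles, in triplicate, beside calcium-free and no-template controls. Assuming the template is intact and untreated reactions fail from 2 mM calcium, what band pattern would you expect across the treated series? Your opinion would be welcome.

The rescue depends on what EGTA does besides binding calcium, and the first concern is your magnesium. The dNTPs total 0.8 mM and already bind a good share of the 1.5 mM supplied, so losing several tenths of a millimolar could weaken the band. However, EGTA prefers calcium by roughly five orders of magnitude, and at equimolar dosing nearly all of it is occupied. A rough equilibrium estimate puts the magnesium captured, and the calcium left free, at micromolar to tens of micromolar levels, even allowing for weaker selectivity when hot. Neither should matter. A 2% excess of EGTA at the top dose would remove at most 0.1 mM magnesium. Substantial loss would need a real excess, as in an EGTA-only control or an extract whose calcium was overestimated.

EGTA also releases about two protons for each calcium bound, giving up to 10 mM acid at the top dose. That would matter in a weak buffer, but KOD buffers are generally well buffered with Tris, so I would expect a tolerable shift. Use a stock adjusted to about pH 8, and check the pH of a scaled-up 5 mM mixture if that end looks faint. The sodium from such a stock adds roughly 10–15 mM, which is unlikely to stop an easy 400 bp amplification.

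I would expect a single 400 bp band throughout the treated series, from 1 to 5 mM calcium, at about the intensity of the calcium-free control, with at most slight fading at the top. Your 1 ng supplies about 300 genome copies, enough for a visible, if modest, band after 30 efficient cycles. Untreated reactions should give a band, possibly weakened, at 1 mM and none from 2 mM upward, and the no-template lanes should be blank. I would run it as planned, without extra magnesium.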